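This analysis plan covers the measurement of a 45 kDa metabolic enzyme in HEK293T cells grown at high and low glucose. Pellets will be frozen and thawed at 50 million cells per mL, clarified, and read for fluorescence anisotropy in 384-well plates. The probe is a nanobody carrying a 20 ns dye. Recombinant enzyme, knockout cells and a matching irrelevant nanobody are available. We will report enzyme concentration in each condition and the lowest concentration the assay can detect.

Digest every lysate, including standards and blanks, with a Benzonase-type nuclease before collecting data. Clarification leaves soluble DNA and RNA behind, and these can slow the unbound probe, imitate binding and compress the usable range. Blank subtraction cannot restore that range.

Lysis will use three freeze-thaws in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Digestion will run for 90 minutes at 37 °C, followed by a 20-minute spin at 20,000 × g and 4 °C. Plates will be read 10 minutes after probe addition.

Because the benefit must be measured locally and its mechanism is unproven, we will first compare irrelevant probe in buffer, treated lysate and mock-treated lysate. Digestion will be increased until background levels off, with immunoblotting to verify intact, soluble target. Only then will we investigate optics and nonspecific binding.

Control-subtracted readings will be converted to concentrations using subsaturating spikes in digested knockout lysate, with total lysate held constant. The detection limit will be 3.3σ/slope, with σ taken from digested knockout blanks.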